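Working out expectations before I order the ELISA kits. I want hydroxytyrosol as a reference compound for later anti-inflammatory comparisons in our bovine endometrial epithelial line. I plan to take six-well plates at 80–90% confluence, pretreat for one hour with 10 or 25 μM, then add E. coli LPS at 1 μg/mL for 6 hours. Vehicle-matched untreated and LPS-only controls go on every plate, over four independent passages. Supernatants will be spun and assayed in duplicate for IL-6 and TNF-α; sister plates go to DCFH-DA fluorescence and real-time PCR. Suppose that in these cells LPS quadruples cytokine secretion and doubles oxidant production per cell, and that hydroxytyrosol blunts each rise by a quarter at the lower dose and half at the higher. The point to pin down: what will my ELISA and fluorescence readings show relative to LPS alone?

ELISA measures accumulated cytokine and DCF fluorescence reflects intracellular oxidation, so both scale with live cell number. Killing could mimic protection, but 10–25 μM hydroxytyrosol for seven hours is a mild exposure for a near-confluent monolayer. Toxicity generally takes around 100 μM or more and longer incubation, so the readings should track the per-cell effects.

With untreated cells set to 1, IL-6 and TNF-α should read about 4 with LPS alone, 3.25 at 10 μM and 2.5 at 25 μM, or **roughly 81% and 63% of LPS alone**. Background-subtracted fluorescence should read about 2, 1.75 and 1.5, or **roughly 88% and 75% of LPS alone**. Both fall with dose while staying above baseline.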